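When does a missing signal mean that something is really missing?

Short sequencing reads from a duplicated gene may align to the reference only in its conserved exons. The introns between them have changed too much to be matched, so a complete duplicate is mistaken for a copy without introns.

In the cattle bacterium Mycoplasma bovirhinis, primers designed from the reference strain skip a divergent second version of an antibiotic's target gene. A mutation there goes unread, and the isolate looks more susceptible than it is.

Each method recognises one version of its target and is silent about the others.

**Exercise**

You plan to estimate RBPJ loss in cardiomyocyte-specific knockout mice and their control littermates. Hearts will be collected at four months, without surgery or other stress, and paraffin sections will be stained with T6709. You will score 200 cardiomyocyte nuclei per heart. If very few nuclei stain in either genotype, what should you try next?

**Solution**

The antibody corresponds to the aligner or the primers, and RBPJ in a resting cell may be the version overlooked. Counting unstained nuclei as deleted would exaggerate the knockout's efficiency. Here, though, the versions apparently differ in signalling state, so sequence comparisons won't help.

T6709 appears to report Notch-activated RBPJ, and can give almost nothing in unstressed adult heart that contains the protein. Not every laboratory finds this, so test it on adjacent control sections against a total-RBPJ antibody such as Cell Signaling's rabbit D10A4. Retrieve at pH 9 and start D10A4 at 1:300, overnight at 4°C.

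If it stains control nuclei and the knockouts' non-myocytes, use it to score cardiomyocytes. Estimate loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls).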